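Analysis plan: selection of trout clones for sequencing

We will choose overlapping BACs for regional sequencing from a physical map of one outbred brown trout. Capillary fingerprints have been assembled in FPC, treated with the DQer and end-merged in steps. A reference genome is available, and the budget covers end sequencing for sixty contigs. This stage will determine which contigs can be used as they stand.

Contigs will be ranked by their fraction of questionable clones (Q clones / all clones), with those above approximately 20% examined first. Merge history and stability at 1e-60 will not count as clearance, because strongly supported false joins can originate in the initial build and outlast both DQing and rebuilding. Splitting will require independent anchors, with at least two clones aligned to each of two chromosomes or distant regions. Since evidence from other laboratories is mixed, we will also anchor random low-Q contigs, compare confirmation rates and revise the threshold accordingly.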